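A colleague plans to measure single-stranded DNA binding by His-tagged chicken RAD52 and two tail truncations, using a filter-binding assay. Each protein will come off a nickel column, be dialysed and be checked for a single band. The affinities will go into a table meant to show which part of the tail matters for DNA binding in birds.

The plan needs a check of ring form, because a single band can conceal both open and closed rings. For untagged human RAD52 from one lab, tail deletions enrich closed rings, whose DNA affinity is roughly tenfold lower. Other labs' results differ, and His-tagged human protein can show only closed rings, so the chicken proteins need their own inspection.

Add high-resolution cation exchange for all three and identify the peaks by electron microscopy. Build the table from matching forms, using open pools where available, and list each preparation's proportions alongside.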